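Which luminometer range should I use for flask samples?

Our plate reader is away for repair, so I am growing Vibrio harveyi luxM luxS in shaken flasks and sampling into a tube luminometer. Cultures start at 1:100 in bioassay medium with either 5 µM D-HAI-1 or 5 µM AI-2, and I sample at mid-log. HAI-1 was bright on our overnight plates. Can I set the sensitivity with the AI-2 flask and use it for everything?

Setting the range on one positive sample assumes that both signals give comparable light, and at mid-log they probably will not. Plan for the HAI-1 flask to be about a thousand times dimmer.

Your strain retains CqsA, so it makes CAI-1, mostly accumulating it around stationary phase. Those overnight plates may therefore have been responding to two signals. In a young flask given only HAI-1, the other receptors go on phosphorylating the common relay, leaving too little LuxR for much light.

Choose settings that cover at least four orders of magnitude, cross-calibrating ranges if necessary. Include a medium blank and a vehicle flask, and report (sample light − blank light)/optical density. To confirm that your HAI-1 works, prepare two more flasks with 0.15 µM AI-2 and give one 0.1 µM HAI-1. It should be about twice as bright as its partner.

Not every lab sees this pattern, and the CAI-1 explanation is an inference. Sample a pilot set at mid-log and again at 14–16 hours before fixing your settings.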